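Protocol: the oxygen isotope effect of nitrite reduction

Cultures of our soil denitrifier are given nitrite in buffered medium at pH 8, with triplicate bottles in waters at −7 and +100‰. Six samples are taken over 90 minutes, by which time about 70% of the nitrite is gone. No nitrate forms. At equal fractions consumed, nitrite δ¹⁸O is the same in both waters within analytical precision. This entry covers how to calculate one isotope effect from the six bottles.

Fitted isotope effects can drift with the water's label when nitrite rapidly exchanges oxygen with water. Here, waters more than 100‰ apart give matching nitrite values in live cultures. Exchange is therefore negligible during the assay, and the ordinary pooled Rayleigh fit is appropriate.

1. Calculate f, the nitrite concentration divided by its starting value, for each sample. This puts bottles with different rates on one scale.
2. Calculate y = 1000 ln[(1000 + δ)/(1000 + δ₀)], where δ and δ₀ are the current and initial nitrite δ¹⁸O in ‰. This removes small differences in starting composition.
3. Regress y on −ln f using all six bottles. Reduction is the only process changing the nitrite, so the slope is its isotope effect in ‰, with positive values meaning normal fractionation.
4. Examine the residuals, because curvature or a stray bottle can reveal a blank or sampling problem.
5. Report the slope with a confidence interval that treats bottles as the replicates, since samples from one bottle are not independent.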